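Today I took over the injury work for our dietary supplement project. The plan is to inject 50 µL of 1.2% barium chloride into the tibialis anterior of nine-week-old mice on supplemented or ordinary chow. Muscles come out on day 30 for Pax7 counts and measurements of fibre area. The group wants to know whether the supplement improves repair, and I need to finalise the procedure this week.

Is there any reason to alter that dose? Volume becomes a problem when someone sorts satellite cells or times their first division within two days of injury. In that window, 50 µL kills many more of them than 10 µL and holds back division, making the response look sluggish.

Our only collection is on day 30. Proliferation is similar with either volume by about day four, and satellite cell behaviour is similar at a month. Nothing we are measuring falls in the sensitive period.

What I do need is thorough fibre damage. A small injection could spare patches, and fibres that were never injured would muddy the comparison of regenerated fibre size.

I will therefore keep 50 µL for both diets, given under anaesthesia with analgesia. I will section at several levels, use central nuclei to confirm the extent of regeneration, and score fibre area and Pax7 cells blind to diet. Each mouse counts as one replicate, and our conclusions will concern repair at one month. The procedure can go ahead as written.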